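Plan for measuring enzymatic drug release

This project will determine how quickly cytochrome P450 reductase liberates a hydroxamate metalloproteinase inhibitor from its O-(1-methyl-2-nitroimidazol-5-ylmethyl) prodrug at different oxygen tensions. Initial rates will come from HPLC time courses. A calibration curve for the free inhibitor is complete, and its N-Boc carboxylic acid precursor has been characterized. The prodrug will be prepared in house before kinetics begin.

These rates require authentic substrate, and the usual alkoxyamine coupling is unlikely to supply it because the necessary nitroimidazolylmethyl hydroxylamine is unstable. We will therefore prepare the Boc-protected hydroxamic acid first. After deprotonation with NaH (1.0–1.1 equivalents, dry DMF, −5 °C, 20 minutes), it will react with equimolar chloromethyl nitroimidazole, a potent alkylator, for 18 hours at room temperature. Runaway risk restricts us to small batches without heating. A pilot will check whether the anticipated 70–85% O-alkylation holds for our inhibitor. Only deprotected, HPLC-purified material with its oxygen linkage confirmed by carbon NMR will enter the assays.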